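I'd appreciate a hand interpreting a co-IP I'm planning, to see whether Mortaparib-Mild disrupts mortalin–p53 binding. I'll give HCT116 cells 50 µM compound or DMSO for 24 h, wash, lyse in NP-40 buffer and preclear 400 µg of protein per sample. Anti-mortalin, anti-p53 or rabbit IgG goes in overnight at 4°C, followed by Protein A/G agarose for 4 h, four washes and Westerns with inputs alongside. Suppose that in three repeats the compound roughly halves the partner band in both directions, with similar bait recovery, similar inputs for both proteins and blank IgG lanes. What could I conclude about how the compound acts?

If this result were to mislead me despite clean controls, where would that have happened? I'd look first at the 24 hours in living cells, during which the compound could change how much mortalin or p53 there is. To halve the partner band in both directions, though, that would need a substantial change in abundance or extraction, and I have similar inputs and similar bait recovery. Provided the blots are unsaturated, that explanation doesn't hold up.

What the inputs cannot show is a change in p53 modification or location. A day at 50 µM could provoke stress signalling that moves p53 away from mortalin without the compound touching their interface. Strong stress would usually stabilise the wild-type p53 in HCT116 cells, so unchanged p53 argues against a large response, although subtler signalling remains possible. Even then, the loss of association would be real, and only its route would be in question.

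I also wonder about complexes rearranging overnight, since mortalin is a chaperone and lysis mixes compartments. But both samples get identical handling, and washing and lysis dilute the compound, so re-equilibration seems more likely to shrink a difference than to create a reproducible, reciprocal one. Rabbit heavy chain runs close to p53, but the blank IgG lanes and the matching fall in mortalin argue against that interference.

I would conclude that Mortaparib-Mild treatment roughly halves the recoverable mortalin–p53 association in HCT116 cells, without depleting either protein. That supports the proposed disruption of the complex. As with any co-IP from treated cells, it doesn't establish which protein the compound binds or whether it blocks the interface directly. To make that further claim, I'd test whether it inhibits binding between the purified proteins, and check whether the cellular effect appears within an hour or two, ahead of any p53 phosphorylation.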